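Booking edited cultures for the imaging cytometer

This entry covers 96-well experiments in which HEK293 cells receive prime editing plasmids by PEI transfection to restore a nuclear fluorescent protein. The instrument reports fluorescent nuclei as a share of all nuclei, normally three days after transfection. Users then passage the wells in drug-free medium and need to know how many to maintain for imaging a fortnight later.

The usual instinct is to calculate well numbers from the first scan. Expect that to leave you short, since the edited share can shrink after 72 hours even when the change is permanent and costs nothing.

1. Rescan every third day and budget from the plateau. Log plateau divided by first scan, because evidence is too sparse for a standard correction factor.

2. Keep spare wells. Transfection stress probably delays edited cells, and one forfeited doubling can nearly double the number needed.

3. Sort fluorescent and nonfluorescent cells, let them recuperate, and plate fluorescent cells 1:1 against nonfluorescent and against parental cells. Recovery removes delivery stress, so twelve days of level counts suggest a neutral edit.

4. Image wells with and without reporter-linked selection, because silencing also removes signal.

5. Trial milder reagents, scoring them late, since they may only reduce the loss.

6. If necessary, integrate a selectable editor and maintain selection. Use CAG, as integrated CMV can give weak editing. When week-one counts disappoint, test editor expression first, because no guide compensates for absent editor.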